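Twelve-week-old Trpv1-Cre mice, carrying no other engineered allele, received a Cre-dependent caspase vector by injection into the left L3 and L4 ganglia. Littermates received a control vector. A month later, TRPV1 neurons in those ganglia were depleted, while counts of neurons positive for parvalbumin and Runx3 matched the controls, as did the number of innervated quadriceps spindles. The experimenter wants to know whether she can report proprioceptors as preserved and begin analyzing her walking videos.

A ganglion count sums several proprioceptor subtypes. If a subtype has share s and a fraction k of it dies, it lowers the total by the fraction s × k. For back proprioceptors at L3-L4, s is about 0.1, so even k = 0.5 produces only a 5% drop.

This matters when Trpv1-Cre is bred to an inherited ablation allele. Some back proprioceptors express Trpv1 as embryos and recombine that allele permanently, making k potentially large for the subtype that lumbar counts barely register. Thoracic ganglia, back muscle and the median motor column must then be examined.

Here, however, the Cre-dependent cassette first entered the animal at twelve weeks. Embryonic Cre had nothing to recombine, and killing requires Cre expression in the adult. Developmental history therefore contributes nothing to k. The injected ganglia are also the ones she counted, and they supply the muscle she stained.

Her lumbar counts and quadriceps spindles are thus the appropriate check. She can report no detectable proprioceptor loss in the treated ganglia and go on to the videos.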